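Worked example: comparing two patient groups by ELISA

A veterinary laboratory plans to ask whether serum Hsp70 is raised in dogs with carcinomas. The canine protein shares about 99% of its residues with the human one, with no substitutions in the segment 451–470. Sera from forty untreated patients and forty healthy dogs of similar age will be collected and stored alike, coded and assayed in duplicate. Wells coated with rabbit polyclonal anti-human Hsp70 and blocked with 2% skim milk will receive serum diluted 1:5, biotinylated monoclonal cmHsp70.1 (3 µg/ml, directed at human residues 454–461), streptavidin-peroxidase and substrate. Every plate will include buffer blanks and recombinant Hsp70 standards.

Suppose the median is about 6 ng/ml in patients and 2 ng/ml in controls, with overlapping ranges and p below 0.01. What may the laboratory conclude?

The laboratory may conclude that serum Hsp70 is higher in these dogs with carcinomas than in healthy dogs, by about threefold at the median.

An antibody against a human protein could miss the canine version if its binding site differed. Here, however, residues 454–461 lie within an identical stretch, so the monoclonal has the same target in both species, and 99% overall identity is ample for the polyclonal capture antibody. Similar ages, matched handling and coded samples make the comparison fair, and the p value makes chance an unlikely explanation. Because the ranges overlap, the finding describes the groups, and a single reading would not reliably diagnose an individual dog.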